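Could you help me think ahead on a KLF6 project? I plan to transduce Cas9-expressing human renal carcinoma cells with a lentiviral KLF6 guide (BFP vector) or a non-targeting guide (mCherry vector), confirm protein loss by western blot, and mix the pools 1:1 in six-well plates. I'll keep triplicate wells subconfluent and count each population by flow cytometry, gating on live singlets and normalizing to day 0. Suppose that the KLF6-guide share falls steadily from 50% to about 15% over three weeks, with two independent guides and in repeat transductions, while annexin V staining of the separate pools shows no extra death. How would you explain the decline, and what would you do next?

The most likely explanation is that these cells need KLF6 to proliferate at their full rate, so the controls gradually outgrow them. I would next measure cell cycling directly and try to rescue the defect.

Going from 50% to 15% changes the ratio from 1 to about 0.18, which means that the KLF6-guide cells fall about 2.5 doublings behind in three weeks. If the controls double roughly every day or day and a half, that is a growth rate about 12 to 18% lower. Agreement between two guides argues against an off-target effect, and the annexin V result favors slower division over increased apoptosis.

Both KLF6 guides travel with BFP, so could the color be responsible? A fixed difference in detecting BFP and mCherry cancels when you normalize to day 0. The marker would have to impose a continuing growth cost, or fade in most of the cells carrying it, to shift the ratio almost sixfold. These proteins are usually close to neutral at ordinary lentiviral expression levels, and fading on that scale would be obvious as a growing colorless population in your plots. The markers are an unlikely explanation for a decline this large and reproducible.

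For the next step, give each pool a short EdU pulse and stain for DNA content. A smaller S-phase fraction with more cells in G1 would point to delayed entry into S phase. Then express a guide-resistant KLF6 cDNA at near-native levels and repeat the competition alongside an empty-vector control. Restored growth would firmly tie the defect to KLF6. After that, RNA sequencing soon after protein loss, combined with KLF6 ChIP or CUT&RUN, would identify candidate direct targets that account for the slower growth.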